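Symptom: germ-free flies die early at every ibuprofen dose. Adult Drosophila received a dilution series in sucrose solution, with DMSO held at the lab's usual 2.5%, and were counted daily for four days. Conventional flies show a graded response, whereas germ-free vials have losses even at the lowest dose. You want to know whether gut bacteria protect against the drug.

**Likely cause:** This pattern can arise because every vial shares a DMSO concentration that germ-free adults may not survive, although conventional flies tolerate it. Solvent deaths then resemble lost bacterial protection. Plain sucrose controls can confirm this but cannot salvage the curve.

**Remedy:** Start over at 0.25% DMSO or below, conventional flies included. For 0.25%, prepare stocks at 400 times each dose and add 2.5 µL per mL. Filter only fully dissolved stocks. If the strongest stays cloudy, drop that dose or validate another vehicle.

First try vehicle against plain sucrose in germ-free flies for four days, tallying each sex separately. Carry both controls into every microbial condition in the repeat. That includes any recolonized flies, whose bacteria may not restore tolerance.

**Verification:** Each pair of controls should survive alike. If they do not, cut the DMSO again and repeat, since support for 0.25% is limited to one strain. Once they agree, measure ibuprofen's effect relative to each condition's own vehicle and compare those effects to judge bacterial protection.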